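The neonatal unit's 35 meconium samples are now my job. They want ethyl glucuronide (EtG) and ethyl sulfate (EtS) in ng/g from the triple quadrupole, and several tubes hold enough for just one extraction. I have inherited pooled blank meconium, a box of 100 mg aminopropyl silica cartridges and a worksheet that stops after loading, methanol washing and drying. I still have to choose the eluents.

My instinct is ammonia in methanol, but that would bring the meconium background along. With 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile, I can collect EtS while the cartridge holds both EtG and that background. Once that is done, EtG should withstand 1 mL of 1% formic acid in methanol, which clears the impurities. I will follow with 1 mL methanol, dry, and release EtG into its own tube using 1 mL of 3% formic acid in methanol. Brands may differ, so I will first spike the pool and measure every fraction.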